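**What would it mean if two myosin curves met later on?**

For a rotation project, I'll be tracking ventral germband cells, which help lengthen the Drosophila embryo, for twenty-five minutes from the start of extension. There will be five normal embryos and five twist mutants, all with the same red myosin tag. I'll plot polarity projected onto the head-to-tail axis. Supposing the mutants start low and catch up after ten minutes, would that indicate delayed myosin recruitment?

Curves like these arise when software finds the pattern of brightness that repeats twice around each cell, then multiplies its amplitude A by cos(2δ), where δ is its departure from the body axis. Either weaker polarity or poorer alignment lowers the curve, and a 30° departure halves it.

In the Drosophila germband, alignment overstates the difference between normal and twist embryos early on, and the projected gap fades after about ten minutes. Amplitude alone shows no evident gap, though its briefly, slightly steeper rise in normal embryos leaves room for a little extra recruitment. Other labs' findings are mixed, so verify this in your recordings.

Export each cell's A and δ from that period-2 Fourier fit before any averaging. For each embryo, plot mean A, its slope across a two-minute window centred on each frame, and mean absolute δ.

If the early gap contracts and the mutants' angles are larger, describe an alignment effect and include amplitude confidence intervals. If A or its slope also differs, measure myosin density on back-to-belly junctions to test for delayed recruitment.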